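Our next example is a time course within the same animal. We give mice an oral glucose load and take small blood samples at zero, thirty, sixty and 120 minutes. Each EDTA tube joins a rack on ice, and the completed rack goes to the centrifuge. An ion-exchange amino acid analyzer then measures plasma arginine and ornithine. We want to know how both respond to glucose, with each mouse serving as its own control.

Most people would spin that rack together and subtract each baseline, but look at which tube has waited longest. The baseline has spent two hours as whole blood, and the final sample only minutes. Over two hours on ice, mouse arginine can sink below 20 µM while ornithine rises beyond 150 µM, most likely because arginase keeps working. You could conclude that glucose raises arginine severalfold when your baseline simply decayed. The analyzer measures whatever reaches it, and skillful bleeding offers no assurance either.

So treat each time point as its own collection. Put the centrifuge within reach, and have a partner spin each sample immediately, transfer the plasma and quick-freeze it. Write down the draw and freezing times, and store everything at −80°C. Because plasma has arginase of its own, deproteinize as soon as it thaws.

We have only early evidence here, and no established safe waiting time. If your schedule forces a delay, try it first on split samples against an immediate spin. Accept it only if the change is small beside the glucose response you hope to detect.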